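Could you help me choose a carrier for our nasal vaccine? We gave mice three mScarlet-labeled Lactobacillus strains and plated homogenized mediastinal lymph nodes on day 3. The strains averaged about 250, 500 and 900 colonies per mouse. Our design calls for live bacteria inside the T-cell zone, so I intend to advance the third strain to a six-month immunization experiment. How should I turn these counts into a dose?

Scaling a dose from these counts could commit six months to a strain that never enters the node. Bacteria lodged on the capsule or in attached lymphatics can yield hundreds to a thousand colonies, which covers all three of your results. That range rests on limited evidence, so check each strain before choosing.

1. Repeat the day 3 harvest with separate mice for plating and imaging. Leave the surrounding tissue on imaged nodes.
2. Fix, freeze and cut 10 µm longitudinal sections. Expected sightings equal bacterial load times the fraction imaged, so seeing about 50 of 250 takes a fifth of the tissue.
3. Stain B220, CD3 and nuclei, then tile complete sections at about 40×, including the margins.
4. Count intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones, mouse by mouse.

Rank culture-positive strains by T-zone count divided by the fraction imaged, then test doses of the best one with both readouts. If every strain stays peripheral, none has met your requirement on that day.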